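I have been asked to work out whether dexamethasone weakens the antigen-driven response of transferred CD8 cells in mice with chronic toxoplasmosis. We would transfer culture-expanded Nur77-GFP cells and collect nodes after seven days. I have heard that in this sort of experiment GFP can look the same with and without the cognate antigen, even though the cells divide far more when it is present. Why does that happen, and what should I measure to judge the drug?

The reason is unknown. I could speculate that the signal fades before harvest, but I have no basis for designing around that. The effect itself is established in at least one chronic mouse infection with this parasite: day-seven GFP is similar, while complete dye dilution is some four- to sixfold higher with antigen. If my vehicle group shows no GFP difference, I have nothing for the steroid to reduce.

So I need four time-matched groups, crossing drug or vehicle with the antigen-expressing or parental strain. The treated parental group matters because dexamethasone could alter background division. Inguinal nodes cannot replace it, as they show about as much dilution as deep cervical nodes.

I will stain congenic donors with CellTrace Violet (10 μM, 20 minutes, 37 °C) and inject 4 to 5 million intravenously at week 5–6. For each node type and treatment, I will subtract the parental fully diluted fraction from the fraction with antigen. I will judge the drug by whether that day-seven difference shrinks.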